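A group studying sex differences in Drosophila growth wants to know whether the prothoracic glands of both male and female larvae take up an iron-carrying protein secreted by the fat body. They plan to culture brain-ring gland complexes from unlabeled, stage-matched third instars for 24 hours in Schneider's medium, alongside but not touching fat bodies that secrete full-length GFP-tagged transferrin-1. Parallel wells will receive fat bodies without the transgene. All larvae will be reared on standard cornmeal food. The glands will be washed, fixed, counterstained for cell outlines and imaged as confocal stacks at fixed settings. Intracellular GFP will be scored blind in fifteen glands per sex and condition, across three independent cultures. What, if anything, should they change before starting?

The group is asking whether uptake occurs in each sex, so the experiment needs to give two yes-or-no answers. The glands are unlabeled and never touch the fat bodies, which means that any GFP inside them must have traveled through the medium.

The first thing to weigh is the 24-hour incubation. After only an hour, so little protein might have accumulated that a capable gland would look empty. After several days, deteriorating cells might stop internalizing protein or become leaky. One day is a reasonable middle for these explants. The signal could level off by then as degradation balances uptake, concealing a difference in rate between males and females, but a plateau would still show that both take the protein up.

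Iron supply deserves similar thought. Severe deprivation or heavy supplementation could alter transferrin secretion or demand for it. Standard food and ordinary medium give no particular reason to suspect either extreme, so an iron series would add little.

Could the fluorescence mislead us? Autofluorescence is covered by the wells with nontransgenic fat bodies, imaged at the same settings. Protein stuck to the gland surface is addressed by washing and by confocal sections with cell outlines. Cleaved GFP is conceivable, but the donors secrete the full-length fusion, and nothing given suggests substantial breakdown in the medium. A secreted GFP control would matter for claiming a selective receptor, whereas even uptake by bulk fluid would answer the present question.

Finally, stage matching limits developmental differences, and blind scoring limits wishful reading. Fifteen glands per group across three cultures might miss a subtle sex difference, but should reveal a clear, repeatable signal above background.

I would run the experiment as planned, comparing each sex with its own control. I am fairly confident that it needs no changes. A positive result would show that glands of both sexes can internalize the tagged protein in culture, without establishing equal rates or iron delivery.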